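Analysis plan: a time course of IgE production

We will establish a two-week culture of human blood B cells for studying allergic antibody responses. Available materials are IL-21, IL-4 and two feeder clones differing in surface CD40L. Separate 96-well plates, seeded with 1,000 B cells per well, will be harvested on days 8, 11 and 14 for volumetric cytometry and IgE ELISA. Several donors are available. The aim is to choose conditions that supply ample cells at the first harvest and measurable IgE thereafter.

The natural first attempt is to fix the strongest feeder and titrate IL-4 upwards. That risks exploring only poor conditions, because IL-4 can impair viability in IL-21 cultures even at 1 ng/mL, and high CD40L aggravates this.

We will instead cross both clones, two feeder densities (1,000 and 4,000), and IL-4 absence or presence, randomising replicates within donors. IL-4 will be given once at seeding, and medium changes will replenish only IL-21.

For each harvest and density, we will fit y = b0 + b1·A + b2·B + b12·A·B with a donor term. A represents IL-4 and B represents expression, both coded −1 or +1. Responses are log live count, viability and IgE. The effect of stronger expression is 2(b2 + b12·A), with negative b12 indicating antagonism.

Among IgE-producing conditions, we expect 4,000 low expressers to give the best first harvest. High expressers may catch up or lead in IgE by days 11–14, so harvests will not be pooled. We will then titrate IL-4 from 0.1 ng/mL and retain the lowest adequate dose. Donor variation is poorly understood, so fresh donors will confirm the choice.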